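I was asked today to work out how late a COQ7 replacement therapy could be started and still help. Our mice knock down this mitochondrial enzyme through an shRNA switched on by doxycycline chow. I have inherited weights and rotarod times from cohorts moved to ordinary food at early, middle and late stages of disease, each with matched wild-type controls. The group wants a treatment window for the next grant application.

What catches my eye is that every "treatment" date is also the day a mitochondrial translation inhibitor was stopped. My window could partly describe when deficient mice can still recover from doxycycline. The wild types won't tell me, because they may tolerate a dose that hurts the knockdowns.

So I need COQ7 back with the chow unchanged. I'll put an shRNA-resistant cDNA in an AAV that reaches the affected cells, then pilot for near-normal expression without overloading the heart. At each stage, I'll randomize performance-matched mice to that or empty vector. Those differences will define the window. Withdrawal stays as a comparison, alongside uninduced transgenics, medicated mice without knockdown and healthy mice given vector.

I'll want about twelve weeks of weights and rotarod, plus baseline, early and final protein in nervous tissue, heart and muscle, a downstream marker and neuron counts. Before calling any stage too late, I must exclude poor delivery and vector toxicity.

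Labs disagree about this drug sensitivity, so I should also try our chow on mice with a Coq7 mutation.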